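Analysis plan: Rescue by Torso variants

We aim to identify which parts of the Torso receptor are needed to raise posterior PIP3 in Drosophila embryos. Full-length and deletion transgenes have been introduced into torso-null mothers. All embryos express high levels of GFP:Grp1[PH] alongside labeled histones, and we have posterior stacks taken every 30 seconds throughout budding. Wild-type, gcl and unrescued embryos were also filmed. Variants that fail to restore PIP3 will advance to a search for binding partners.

Scoring a glowing pole as rescue could classify an inactive receptor as functional. The reporter can keep or broaden its polar distribution with no Torso present. Binding to other phosphoinositides is one untested explanation.

We will therefore segment buds and nuclei in three dimensions. Cytoplasm will be the eroded bud excluding its nucleus. Membrane will be the shell between the dilated and eroded outlines, restricted to pixels above 105% of mean perinuclear cytoplasm. Raw mean membrane intensity divided by mean cytoplasmic intensity will be averaged across buds for each embryo and frame.

Curves will be aligned on cycle 10 metaphase and include the previous 300 seconds. Mann–Whitney comparisons with unrescued and full-length embryos are prespecified at metaphase. GCL already degrades Torso in normal buds, so the margin is small and may be undetectable a few minutes earlier.

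Because this timing has limited support, we will classify variants only if our wild-type and null controls separate. We will also confirm that gcl embryos read high, vary the pixel threshold, and check geometry with a general membrane marker.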